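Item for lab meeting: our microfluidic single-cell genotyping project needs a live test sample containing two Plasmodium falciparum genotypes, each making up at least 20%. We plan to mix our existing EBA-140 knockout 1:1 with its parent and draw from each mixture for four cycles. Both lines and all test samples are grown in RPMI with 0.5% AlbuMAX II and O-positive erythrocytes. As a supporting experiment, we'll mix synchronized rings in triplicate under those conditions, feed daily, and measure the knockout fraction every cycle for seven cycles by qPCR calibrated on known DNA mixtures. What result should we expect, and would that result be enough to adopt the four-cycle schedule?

The requirement sets the tolerable fitness difference. A mixture starting at 1:1 reaches the 20% limit at a ratio of 1:4. If the slower line multiplies at a fraction w of the faster line's rate, the ratio after four cycles is w to the fourth power, which equals 0.25 when w is about 0.71. The schedule therefore tolerates a disadvantage of roughly 29% per cycle.

EBA-140 binds glycophorin C and provides one of several partly redundant invasion routes. It is dispensable in ordinary culture, and untreated erythrocytes offer the alternative receptors, so a defect that large is unlikely. Exact neutrality does not follow, since competition can reveal small costs or unrelated differences between clones. For illustration, a 5% disadvantage leaves about 45% knockout after four cycles and 41% after seven, while a 10% disadvantage leaves about 40% and 32%.

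A competition result transfers only if the conditions governing growth also transfer. Serum, different red cells or immune pressure could change the ranking, but the test samples use the same lines, AlbuMAX medium and erythrocyte type as the supporting experiment. Ordinary donor variation is unlikely to consume so wide a margin. Seven cycles also cover the whole period of use, so no extrapolation in time is needed.

Finally, qPCR counts genomes, whereas the device samples cells. A line running ahead into schizogony would be overrepresented in DNA, but a synchronized start and the usual ring-stage sampling keep those quantities close. Calibration on known mixtures handles unequal amplification.

The expected result is a knockout fraction near 50%, possibly with modest drift, and both genotypes comfortably above 20% through cycle four. If the triplicates show that, the risk of an unusable mixture is low, and the result is enough to adopt the four-cycle schedule as planned.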